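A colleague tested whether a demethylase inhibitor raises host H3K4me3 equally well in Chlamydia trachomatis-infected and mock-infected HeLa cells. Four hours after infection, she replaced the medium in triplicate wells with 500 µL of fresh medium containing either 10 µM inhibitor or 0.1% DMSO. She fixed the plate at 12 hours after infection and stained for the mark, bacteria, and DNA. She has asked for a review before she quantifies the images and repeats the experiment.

Compare the inhibitor wells with their identically refreshed DMSO controls, just as she intended. The design answers her question.

A medium change deserves concern when methylation is read late in infection. Refeeding at 24 hours partly suppresses the hypermethylation seen at 48 hours, shrinking the phenotype even in vehicle wells. Such experiments need untouched infected wells and, preferably, dosing into the existing medium. Her cells, however, were fixed at 12 hours, when infection-driven hypermethylation is rare. There was no late phenotype for the change to diminish, and any ordinary response to feeding is shared by her controls.

She can therefore repeat the same procedure. Adding 4 µL of 10 mM stock to 3,996 µL of warm medium gives enough 10 µM solution for three infected and three mock wells. She should prepare the vehicle medium with 4 µL of DMSO, exchange all wells at four hours, and fix them together at 12 hours. Cell density, well volume, and timing should stay the same between runs.

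For quantification, she should use constant imaging settings, outline individual nuclei, and exclude bacterial signal, since bacterial DNA also takes up DAPI. After subtracting background, she should inspect the intensity distributions and summarize each well. Dividing the inhibitor value by the vehicle value, separately for infected and mock cells, gives the two responses she wants to compare. Independent repeats will show whether any difference between them is consistent.

She should also use the bacterial stain to check that drug and vehicle wells carry similar loads, and count nuclei to check for cell loss. Her conclusion will apply to the first 12 hours of infection. Within that window, she has no need to add conditions or alter how she delivers the inhibitor.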